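Can the thing you are testing change the yardstick you test it with?

Pharmacologists measure drug binding by watching a drug displace a fluorescent tracer from receptors on living cells. With β2-adrenergic receptors at room temperature, low doses of one drug raise the signal instead, possibly by bringing more receptors to the surface.

Fly researchers judge feeding by dye in the gut. For unknown reasons, papaverine makes the blue dye indigo carmine less visible, so flies that ate the mixture can appear to have refused it. The mechanisms may be unrelated, but in both cases the test condition alters the signal independently of the event being measured.

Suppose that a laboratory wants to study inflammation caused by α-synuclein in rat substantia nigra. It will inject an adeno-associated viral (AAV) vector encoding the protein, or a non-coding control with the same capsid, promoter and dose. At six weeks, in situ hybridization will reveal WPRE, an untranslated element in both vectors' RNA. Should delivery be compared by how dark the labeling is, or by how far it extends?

Darkness depends on what cells do with a delivery after receiving it. If one group's cargo is handled differently, equal deliveries will look unequal. Here the RNA is the dye, and the presence of a coding sequence is the condition that affects its visibility.

The direction has to be learned from this system, where evidence is limited. Coding RNA fills cells, whereas non-coding RNA gives weaker, dotted labeling, probably because it stays in the nucleus or decays faster. The control can look fainter even at a higher dose, and even when α-synuclein kills neurons. Topping it up could provoke a glial reaction, muddying the very baseline that an inflammation study needs.

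So choose extent. Match doses by droplet digital PCR, and use pilot sections and uninjected tissue to set a threshold that catches single dots. Outline the territory containing labeled cells across serial sections, and report the fraction of the nigra that it covers. For quantitative evidence of equal delivery, measure vector DNA in extra animals before degeneration begins.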